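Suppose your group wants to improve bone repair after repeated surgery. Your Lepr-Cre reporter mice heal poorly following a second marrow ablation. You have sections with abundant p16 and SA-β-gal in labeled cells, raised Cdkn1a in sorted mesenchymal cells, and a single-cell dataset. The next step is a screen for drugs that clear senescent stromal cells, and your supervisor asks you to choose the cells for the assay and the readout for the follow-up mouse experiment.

First, co-stain each senescence marker with perilipin and LepR to find out which cells you would be trying to clear. Use adjacent sections if channels are short. Repeated injury pushes stroma into fat, the fat keeps the reporter, and that is where most of the staining is likely to be. You could spend a year optimizing a drug against the wrong cell.

Your molecular data won't protect you from that. The sorted fraction is a mixture, and both sorting and single-cell preparation lose most mature adipocytes.

Second, follow each positive nucleus through a z-stack. An adipocyte's nucleus is squashed against its edge and looks very much like a stromal neighbor.

Third, put each labeled cell into one of three bins: adipocyte, stroma with LepR but no perilipin, or other.

Fourth, count all cells, N, and positive cells, P, per marrow area in every bin for every mouse. P over the summed positives tells you who carries the signal. P over N tells you how often that kind of cell is positive.

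Fifth, compare N and P/N with controls, taking males and females separately because females can accumulate more fat. Extra adipocytes staining at the usual frequency mean the tissue's makeup has changed. A stromal screen needs, at the least, a rise in stromal P/N.

Sixth, if you can, check the assignment in separate p16-creER reporter mice. Give tamoxifen two days before harvest and stain for perilipin and LepR again.

Now choose your assay. If adipocytes dominate, reconsider the stromal screen, and make your mouse readout specific to each cell type. Otherwise, a drug that merely reduces fat could look as though it cleared senescent stroma.

Remember that this pattern rests on a single injury model, so trust your own proportions. Staining doesn't prove that adipocytes are functionally senescent or hinder healing, and a senescent stromal minority remains possible. Stroma can also fail without these markers, so measure colony formation and osteogenesis as well.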